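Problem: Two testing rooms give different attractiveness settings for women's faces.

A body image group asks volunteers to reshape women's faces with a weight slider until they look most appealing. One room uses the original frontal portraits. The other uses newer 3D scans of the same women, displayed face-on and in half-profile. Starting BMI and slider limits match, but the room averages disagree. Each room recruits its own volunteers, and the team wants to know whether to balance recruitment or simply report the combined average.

Likely cause: Suspect the stimulus format first. With young men's faces, two-view 3D tends to raise the chosen BMI by roughly one and a half units over frontal photographs, enough to remove an apparent preference for slimming from 22. Switching between similar rater groups makes little difference. Balancing recruitment would leave a format effect intact, and a combined average might describe neither display.

That figure comes from limited evidence on young white men. Measure the offset afresh for women's faces.

Remedy:

1. Have one set of volunteers adjust both formats in randomized blocks. Subtract each person's photograph mean from their 3D mean and average the differences. This is the decisive check. Include front-only 3D if you need to distinguish viewpoint from rendering.

2. Before running those blocks, confirm that both formats treat fat and muscle separately, as BMI conflates them. Rank faces on each component with age, height and the other component controlled. Average about ten faces from each end to form prototypes.

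3. Verify the scaling. Each shape should equal original + (desired BMI change / BMI difference between prototypes) × (high prototype − low prototype). Fifteen steps covering ±4 units will serve.

4. Compare each format with the starting BMI before combining anything. If only the portraits are slimmed, report the preference as specific to portraits.

5. Test psychological questions, such as the effect of different instructions, within each format, and then test the interaction with format. A contrast can hold even when absolute settings differ.

6. Investigate any mean near the slider's center, since careless responding also lands there. Plot trial-level settings, confirm that people can see the change, or shift the range.

Prevention: Base future predictions on data from the same format, even when the raters differ. Do not declare either room correct. Viewpoint, rendering and landmark placement can all differ between formats, and neither format is known to match real-life preferences better.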